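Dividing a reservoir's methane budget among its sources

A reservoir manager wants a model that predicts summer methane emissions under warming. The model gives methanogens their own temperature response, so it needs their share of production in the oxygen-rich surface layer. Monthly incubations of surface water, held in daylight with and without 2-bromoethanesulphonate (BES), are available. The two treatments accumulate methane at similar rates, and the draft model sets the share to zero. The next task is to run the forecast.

The forecast should wait, because these incubations cannot justify that zero. In lit, oxygenated water, BES can stimulate methane production, sometimes many-fold, even without detectable methanogen activity. The bottles measure:

control rate − BES rate = eM − S

Here M is methanogenic production, e is the fraction inhibited, and S is extra net production caused by BES. Similar rates could mean that both terms are small or that they cancel. Such cancellation is inferred rather than demonstrated, but it leaves M without an upper bound from this comparison.

To constrain the model, repeat the incubations on several dates. Measure methanogen mcrA and 16S rRNA genes and transcripts at the start and end, especially in unamended water. Their absence, with adequate detection limits, justifies a minor share. Expression together with a decrease under BES supports a contribution but does not fix its size.

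Meanwhile, run the forecast across a wide range of shares and report the spread. Do not apply a fixed correction, since stimulation varies even within one water body.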